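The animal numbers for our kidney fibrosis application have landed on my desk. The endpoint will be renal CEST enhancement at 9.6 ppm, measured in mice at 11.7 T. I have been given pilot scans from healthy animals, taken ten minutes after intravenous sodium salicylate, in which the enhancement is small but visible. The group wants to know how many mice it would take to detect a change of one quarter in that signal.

At fixed noise, group size scales with the inverse square of the effect, so I should settle the signal before counting mice. These scans probably understate it. Kidney contrast peaks at 30–40 minutes, and injecting salicylate itself does not guarantee the most signal. Aspirin is silent until deacetylated, but esterases do that within minutes, and its lysine salt can give roughly triple the renal contrast. Weaker albumin binding might improve delivery, though that is untested.

I will therefore request a new pilot.

1. We will freshly dissolve aspirin DL-lysine in sterile water at 300 mM, about 98 mg/mL, and prepare equimolar sodium salicylate for comparison. A 100 µL dose supplies roughly 240 mg/kg of aspirin, so we must confirm tolerability, especially with damaged kidneys.
2. We will acquire a B0 map, unsaturated M0 images and baselines at ±9.6 ppm, with 6 µT saturation for 3 seconds and a 10-second repetition time.
3. We will inject 100 µL intravenously and alternate offsets for 60–70 minutes.
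4. I will compute ST = 1 − Mz(+9.6 ppm)/M0, where Mz is the saturated signal, and subtract mean baseline ST.
5. I will apply a moving average of about 20 images, shorten it if it distorts the rise, and check that muscle stays near baseline.

Then I can estimate mice per group as n ≈ 16 × (SD/d)², for 80% power at a two-sided 5% level. Here SD is the between-mouse standard deviation of peak enhancement, and d is one quarter of its mean. I will calculate this for both agents, since a larger signal may also vary more.

I should not simply multiply the old values by three. That ratio rests on thin evidence from healthy kidneys, so our pilot needs fibrotic animals too. Any claim about mechanism would also need T1 correction and a lysine-only control.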